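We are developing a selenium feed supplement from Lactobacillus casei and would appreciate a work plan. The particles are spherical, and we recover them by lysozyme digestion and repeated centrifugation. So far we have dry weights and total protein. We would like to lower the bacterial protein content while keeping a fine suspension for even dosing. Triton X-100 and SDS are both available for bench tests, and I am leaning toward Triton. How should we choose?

Give each wash two independent scores, one for what it removes and one for how much aggregation it causes. Triton could disappoint on both. It usually leaves most protein in the lipid-rich cap and can nevertheless aggregate particles more than boiling SDS. Boiling SDS removes most protein, but its effect on size ranges from none detectable to steady growth with cap loss. That variation occurs even for a single strain and remains unexplained.

Results differ among laboratories, and the comparison rests on particles purified by sonication and octanol-water separation. Your lysozyme route falls outside it, so test before choosing.

1. Prepare three independent batches. From each, keep one portion untreated, expose one to 2% Triton for 20 minutes at 27°C, and boil three in 10% SDS for 0, 10 and 30 minutes.
2. Wash all of them twice with water, pellet and resuspend. Analyze supernatants separately, and run every measurement in triplicate.
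3. Determine protein on filter-paper spots by methanol rinsing, Coomassie staining, destaining and elution. Compare with albumin at 595 nm.
4. Determine lipid in a 2:1 chloroform:methanol extract by sulfo-phospho-vanillin. Compare with oleic acid at 540 nm, remembering that saturated fatty acids are missed.
5. Determine carbohydrate on the particles themselves by phenol-sulfuric acid at 490 nm. Selenium interferes, so bring the sugar standards to each sample's background absorbance with chemically made selenium nanoparticles.
6. Score removal as 1 − treated/untreated, using values per milligram of dry particles.
7. Score aggregation from diameter and polydispersity in water, alongside zeta potential. Survey several electron microscopy fields, since a broad distribution makes the reported diameter doubtful.

Advance a wash only if it meets both your protein and size targets. SDS may stay in the cap, so a feed product also needs residual detergent testing, and shelf life needs its own assessment.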